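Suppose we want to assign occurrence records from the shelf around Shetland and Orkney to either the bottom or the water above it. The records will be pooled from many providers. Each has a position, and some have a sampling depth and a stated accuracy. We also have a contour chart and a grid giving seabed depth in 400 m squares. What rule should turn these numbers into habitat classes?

A sampler reports depth d, with accuracy a, at one position. The grid supplies a single depth D for a whole square of uneven ground. Thus d can exceed D even for a valid sample, and the excess cannot identify whether depth, position or grid is wrong.

Now consider the 500 m contour. A record fails only if d exceeds 500 m and its position is on the shallow side. Shallow records pass automatically, so very few are excluded. Apply this test first, but don't stop there.

For the remainder, allow for accuracy. A record is planktonic if d + a < D, below the seafloor if d − a > D, and otherwise benthic.

Geometry doesn't give the size of each class. In practice, about half of pooled northern European records with a depth land below the seafloor. Because results differ between labs, count known bottom dwellers and other taxa in a random sample before and after this rule, looking for a large drop in either.

Deletion would thus be a major change. Flag below-seafloor records, withhold them from the split, and report each test's loss separately.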